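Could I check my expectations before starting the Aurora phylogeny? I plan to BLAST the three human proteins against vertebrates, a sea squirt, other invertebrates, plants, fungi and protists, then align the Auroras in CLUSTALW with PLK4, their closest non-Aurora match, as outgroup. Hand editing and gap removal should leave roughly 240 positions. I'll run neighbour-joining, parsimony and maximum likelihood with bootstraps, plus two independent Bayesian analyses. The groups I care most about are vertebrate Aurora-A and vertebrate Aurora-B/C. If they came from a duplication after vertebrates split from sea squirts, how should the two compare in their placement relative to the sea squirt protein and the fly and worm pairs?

A duplication after the split from sea squirts means that Aurora-A and Aurora-B/C descend from one gene in the vertebrate stem lineage. Every invertebrate Aurora would have separated from that lineage before the two copies existed, whatever its present name or function.

If the tree came out wrong despite good bootstraps and converged Bayesian runs, the cause would probably be a bias shared by all the methods, and the obvious candidate is the root. PLK4 is distant and could attract fast-evolving Auroras towards the base. To overturn this comparison, however, it would have to root the tree among the vertebrate sequences or pull one vertebrate group away from the other. That is unlikely, because vertebrate kinase domains are conserved, while divergent protist, fungal and worm sequences offer much longer branches. Those sequences also serve as nearer outgroups for the chordates. Repeating the analysis without PLK4 would readily expose any influence.

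The other limitation is that 240 positions may contain few changes from the interval between the sea squirt split and the duplication. This could well weaken support at that node, but it would more probably give poor resolution than a consistent, strongly supported alternative. The deep order of the fly and worm branches may also wander without affecting the comparison.

The two vertebrate groups should therefore be placed equivalently. Aurora-A and Aurora-B/C should be each other's closest relatives, with the sea squirt protein as sister to their combined clade and the fly and worm pairs further out. Neither should branch closer to the sea squirt protein, although their branch lengths may differ, and neither should pair specifically with its fly or worm namesake. Well-supported separate A and B clades, each containing invertebrate members, would instead point to an older duplication.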